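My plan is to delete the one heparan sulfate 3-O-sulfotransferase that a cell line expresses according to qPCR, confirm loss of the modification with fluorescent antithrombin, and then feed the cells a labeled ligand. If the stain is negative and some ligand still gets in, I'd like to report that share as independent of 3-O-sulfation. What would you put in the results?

Report it as uptake that persists without the deleted enzyme's products. Both of your checks miss material in HCT-116 cells, where removing HS3ST1, the sole family member detected by qPCR, eliminates antithrombin staining but spares most measured 3-O-sulfated heparan sulfate. Your line might differ, but a similar remainder would undermine the word "independent."

For anything broader, run wild type, knockout and medium alone through liquid chromatography-tandem mass spectrometry with carbon-13-labeled standards for several 3-O-sulfated structures. Require a clean blank and good recovery, and claim only the losses you measure.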